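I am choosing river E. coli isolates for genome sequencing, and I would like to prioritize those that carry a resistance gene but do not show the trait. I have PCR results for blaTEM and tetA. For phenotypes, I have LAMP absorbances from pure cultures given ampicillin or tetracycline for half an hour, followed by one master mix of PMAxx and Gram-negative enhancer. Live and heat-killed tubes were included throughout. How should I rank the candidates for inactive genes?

Recheck the phenotypes before ranking, because your master mix could create the very mismatch you are seeking. An ampicillin-resistant isolate can lose its whole signal when drug exposure is followed by PMAxx and enhancer. A working blaTEM would then seem inactive. Live tubes are unaffected by enhancer without the drug, and heat-killed tubes go dark anyway. For now, relabel every ampicillin negative as indeterminate.

Begin with a confirmed resistant and a confirmed susceptible strain for each antibiotic, at around 10^7 CFU/mL. Set up drug-free portions alongside portions containing a final 16 µg/mL ampicillin or 8 µg/mL tetracycline, and leave them at 37°C for 30 minutes. From each, make an undyed aliquot, one with 25 µM PMAxx, and one with PMAxx and 1× enhancer. Shield them from light for 10 minutes, then photoactivate on ice for 10. Run heat-killed and no-template controls too.

Express each LAMP absorbance as (sample − blank)/(no-template control − blank). Transform the no-template replicates likewise, and put the positive threshold at their mean plus two standard deviations.

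Now make the essential choice, once per antibiotic. Accept only a mix with which the resistant reference remains near live levels after exposure and the susceptible reference falls below threshold. I expect you will remove the enhancer for ampicillin but retain it for tetracycline, where dye alone can make susceptible cells appear resistant. Corroborate this by qPCR using ΔCt = Ct(dyed) − Ct(undyed). After exposure, the resistant reference should track live cells and the susceptible one should score higher.

Finally, redo the river isolates with both exposed references in each run. Should either fail, treat that run as indeterminate, correct it and repeat. These conditions come from little evidence and may depend on resistance mechanism. Picking out mismatches also concentrates the remaining assay errors, so sequence only candidates whose susceptibility holds up in broth microdilution.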